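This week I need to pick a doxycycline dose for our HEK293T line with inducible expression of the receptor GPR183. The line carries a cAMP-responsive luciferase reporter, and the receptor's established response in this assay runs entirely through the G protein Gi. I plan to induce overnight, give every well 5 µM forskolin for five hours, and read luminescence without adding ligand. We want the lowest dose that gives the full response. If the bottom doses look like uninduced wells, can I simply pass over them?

The response is already established as Gi-only in this line and assay, and that settles the design. Forskolin drives adenylyl cyclase to make cAMP, Gi restrains the enzyme, and more receptor activity should mean less light.

I would distrust a flat reading if the receptor could also push the other way. The C-terminal fragment of ADGRA3 does that in HEK293T cells. At 5 µM forskolin, its stimulation through Gs offsets its inhibition through Gi/o, and the reporter barely moves. That is why, before calling an uncharacterized receptor inactive, I would vary forskolin and uncouple Gi/o with pertussis toxin S1. My response has no stimulating arm to cancel the inhibition. A flat well at low doxycycline just means too little receptor activity to measure.

So the job goes like this.

1. I'll seed the cells evenly and set up a doxycycline dilution series in triplicate, including uninduced wells. Solvent will be equal throughout, and our usual empty-vector cells will get the same series.

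2. After overnight induction, I'll add 5 µM forskolin for five hours and read all the wells with the same settings.

3. Within each line, I'll divide luminescence by the uninduced mean. At each dose, I'll then divide the receptor line's value by the vector line's value to get a ratio, R. Percent suppression is 100 × (1 − R).

4. I'll repeat the plate on separate days, plot suppression against the logarithm of the doxycycline concentration, and find where the curve levels off.

One forskolin concentration is enough for this. I'll pass over the doses that leave the signal unchanged and take the lowest one on the plateau as our working dose.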